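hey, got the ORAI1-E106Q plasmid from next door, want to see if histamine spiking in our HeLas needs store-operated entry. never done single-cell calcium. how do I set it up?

Compare histamine spiking in E106Q and control cells, using gadolinium as a reference for full block. Transfect at about 70% confluence with 1 µg DNA per 35 mm dish, alongside a fluorescent vector control. If the plasmid is untagged, include a fifth as much mCherry plasmid. Replate onto glass the next day and image the day after, with cells sparse enough to outline individually.

Use Fura-2 if your microscope has 340/380 excitation, since the ratio corrects for uneven loading. Otherwise Fluo-4 is fine for counting spikes, provided your tag isn't green or yellow. Load 2 µM AM dye with 0.02% Pluronic for 30 minutes at room temperature in the dark, in HEPES-buffered saline with glucose and 2 mM calcium. Wash and wait 20 minutes.

Photograph the tag, then image every one to two seconds with minimal light. Record two minutes of baseline and 20 minutes of histamine. Try 1, 3 and 10 µM on control cells first and pick the dose giving the clearest spikes, as high doses tend to give a plateau. Perfuse, or gently add an equal volume at twice the final concentration. Try buffer alone too, because pipetting can trigger spikes.

On separate coverslips, give 1 µM thapsigargin in calcium-free saline for ten minutes, then restore 2 mM calcium. E106Q should remove most of that second rise. Thapsigargin sticks to chambers and tubing, so do these runs last and clean thoroughly. Also record histamine in calcium-free saline with 0.5 mM EGTA, switching just beforehand, to see what stores alone can support.

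In Fiji, outline each cell, subtract background and plot the ratio, or fluorescence divided by baseline for Fluo-4. Count spikes per cell in five-minute windows, since averaging traces hides oscillations. Aim for 30 tagged cells per condition in each of three transfections. If the first spikes survive in E106Q cells and later ones slow or stop, entry is needed.

Continued spiking is less conclusive. Depending on the cell type, E106Q may leave enough entry to sustain spikes even when the rise on restoring calcium looks abolished. To check in your HeLas, record both groups with 5 µM gadolinium in calcium-containing saline free of phosphate, bicarbonate and EGTA. If that stops the later spikes in E106Q cells, residual entry was probably sustaining them.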